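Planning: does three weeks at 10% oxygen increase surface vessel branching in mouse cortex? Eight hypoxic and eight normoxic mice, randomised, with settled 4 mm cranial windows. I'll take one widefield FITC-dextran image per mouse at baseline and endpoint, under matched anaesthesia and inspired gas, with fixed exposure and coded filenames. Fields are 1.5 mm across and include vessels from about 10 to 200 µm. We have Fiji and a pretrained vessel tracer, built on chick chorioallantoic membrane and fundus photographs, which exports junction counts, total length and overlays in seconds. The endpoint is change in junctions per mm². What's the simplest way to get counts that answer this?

The tracer is tempting, but I have only 32 images, so it needs to save more effort than checking it would cost. Its training images mostly show dark vessels on a bright background. Inverting mine would fix the polarity, though it wouldn't teach it about fluorescent haze or the glow around a 200 µm vein. If the resulting errors were the same in both groups, I might tolerate them.

Would they be? The dextran sits in plasma, and three weeks at 10% oxygen will raise haematocrit substantially. Each vessel will then hold proportionally less labelled plasma and more haemoglobin, which absorbs both excitation and emission light. The same dose may also be concentrated in a smaller plasma volume, and remodelled vessels may be wider. I can't predict the net contrast, but it could shift specifically in hypoxic endpoint images, and matching the inspired gas won't undo it. Fixed exposure and coded filenames wouldn't stop a tracer from gaining or losing faint 10 µm branches, each of which changes the junction count. That could mimic or hide my effect.

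Leakage worries me less, since high molecular weight dextran imaged promptly should stay largely inside vessels, and baseline dye will have cleared by endpoint. Crossings matter more. Surface arteries pass over veins, and a skeleton scores those overlaps as junctions, so longer or more tortuous vessels could look more branched. By eye I can usually follow each vessel through, and recognise a dim branch as the same one seen brightly in the other image.

I'll therefore count by hand with Fiji's multipoint tool, using the area shared by each mouse's two images, with group and time order hidden and display contrast adjusted freely. I'll mark true branch points under one written rule, exclude crossings, and compare change per mm² with the mouse as the unit. That should take a day or two. Very faint branches remain a risk, but I'm fairly confident this is the shortest route to believable counts.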